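Selecting time points is meant to expose the doughnut-shaped pattern in the activity of the brain's grid cells. Keeping the busiest moments favours real recordings, whereas random picks favour simulations that lack rhythms, probably because busy moments carry signal in one and noise in the other.

Plant scientists meet a similar difficulty when ranking enzymes by how well they soften leaves. The enzymes prefer different acidities, so a common buffer can make a strong one look feeble. In both fields, a uniform procedure handicaps one contestant.

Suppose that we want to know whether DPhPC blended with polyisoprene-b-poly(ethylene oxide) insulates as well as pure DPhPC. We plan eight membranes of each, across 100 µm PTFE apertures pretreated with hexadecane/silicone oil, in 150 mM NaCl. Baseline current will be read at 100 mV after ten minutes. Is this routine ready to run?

Two different materials are to receive a preparation designed for one of them. Whenever that happens, the score mixes each material's merit with its tolerance of the preparation. The membranes correspond to the enzymes or datasets, and the oil, which stays behind as a supporting rim, to the buffer or selection rule. If it suits the blend poorly, we could reject a good insulator.

There is a specific reason to check. Hybrids of DPhPC with a short polybutadiene-b-poly(ethylene oxide) are reported to leak with hexadecane/silicone oil but seal with hexadecane alone, while pure DPhPC accepts either. The mechanism is unknown, and for our polymer this is only a suspicion.

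Before the main run, test both compositions with both the mixture and 4% v/v hexadecane in pentane, keeping silicone-free chambers and films for the latter. Make several independent membranes per combination. Excess conductance confined to the blend with silicone oil would indicate an incompatibility, in which case use hexadecane alone for both.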